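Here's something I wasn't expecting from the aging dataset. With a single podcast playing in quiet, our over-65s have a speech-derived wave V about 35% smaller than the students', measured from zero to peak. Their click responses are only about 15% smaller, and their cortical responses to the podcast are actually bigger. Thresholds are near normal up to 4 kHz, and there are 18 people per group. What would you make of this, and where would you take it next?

My best bet is a real but modest age-related reduction, exaggerated by the zero-to-peak measure. Speech-derived wave V rides on slower activity, including the beginning of the middle latency response and smeared cortical responses to pauses, so a group difference in that activity changes its apparent height. The larger cortical response is common in older listeners and is compatible with a smaller wave V.

I'd work through these in order:

- Check the baseline. Overlay the group averages from about −200 to 50 ms, apply the same causal high-pass to clicks and speech (try 30 and 150 Hz), and measure peak to trough. If the 35% moves toward 15%, slow activity explains much of the gap. Pick peaks individually, since latency spread flattens a grand average. If the groups separate well before zero lag, suspect cortical responses to the podcast's pauses, which filtering may not remove. Whether age enlarges this shift is uncertain, so zero the EEG during the same pauses in both groups (those of about half a second or more), recompute, and see whether the baselines converge.

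- Look at hearing above 4 kHz. Basal cochlear loss reduces wave V, and may matter more for conversational speech than for a loud click. Get thresholds from 6 to 16 kHz and see whether they predict amplitude within the older group.

- Consider adaptation and synchrony. Continuous speech drives the system more like rapid, soft clicks than slow, loud ones, and may expose a deficit that standard clicks miss. This is the interesting explanation if the gap survives the other checks.

Before building on it, test the group by stimulus interaction on log amplitudes. With 18 per group, 35% and 15% may not be reliably different. Compare prestimulus noise and sex balance as well.

For the next experiment, I'd bring both groups back for clicks at about 10 per second and randomly timed clicks at about 100 per second, at a standard level and one comparable to the podcast, analyzed with the same pipeline. If fast or soft clicks reproduce the deficit, it isn't specific to speech. Add an ear canal electrode for wave I and a speech-in-noise test. I'd hold off on claiming synaptopathy or compensatory central gain, since effort and attention can also enlarge cortical responses.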